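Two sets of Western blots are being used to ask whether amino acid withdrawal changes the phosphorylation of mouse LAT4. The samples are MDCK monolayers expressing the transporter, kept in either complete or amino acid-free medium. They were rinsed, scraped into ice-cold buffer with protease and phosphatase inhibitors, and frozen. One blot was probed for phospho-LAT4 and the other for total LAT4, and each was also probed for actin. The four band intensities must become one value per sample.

Let T be the amount of LAT4 per unit of protein, f its phosphorylated fraction and s the fraction surviving preparation. Within the linear detection range, the phospho band is proportional to loading × s × T × f, and the total band to loading × s × T. Dividing each by its own actin signal removes loading. If both forms survive equally, then:

(phospho-LAT4/actin)/(total LAT4/actin) = constant × f.

This becomes useless when s approaches zero and both bands sink into background. That can happen with mucosa scraped from the small intestine, probably because damaged cells mix with mucus and digestive proteases. Such tissue calls for thorough washing and release of villi with cold EDTA before lysis.

These samples came from rinsed culture dishes, which hold no gut contents or pancreatic secretions. Cold buffer and inhibitors are the normal protection against the cells' own enzymes, so scraping is appropriate. Calculate the ratio from the existing blots, then divide by the complete-medium mean to remove the constant and obtain the fold change.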